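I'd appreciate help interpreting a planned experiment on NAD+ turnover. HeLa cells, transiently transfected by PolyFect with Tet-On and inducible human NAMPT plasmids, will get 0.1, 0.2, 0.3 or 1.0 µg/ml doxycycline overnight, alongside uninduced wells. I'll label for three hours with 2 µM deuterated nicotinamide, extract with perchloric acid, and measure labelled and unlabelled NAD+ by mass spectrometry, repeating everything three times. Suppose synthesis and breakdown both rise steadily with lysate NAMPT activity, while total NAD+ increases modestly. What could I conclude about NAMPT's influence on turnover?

My first question is whether the induction procedure could produce this pattern without NAMPT. Transfection stresses cells and could stimulate NAD+ consumption, but the uninduced transfected wells share that treatment, so it cannot readily explain a graded response. Doxycycline does vary with induction, and it can impair mitochondrial translation. At 0.1 to 1 µg/ml overnight, though, I would expect a small effect, mostly at the top dose. It would have to raise both synthesis and breakdown in step with measured NAMPT activity, including at the low doses, which seems unlikely. Doxycycline on empty-vector cells would confirm this.

I also notice that simple tracer calculations assume a uniform population near steady state, whereas transient transfection gives a mixture of expressing and non-expressing cells. Overnight induction should bring the pools reasonably near their new level, and measuring gain and loss separately reveals any remaining imbalance. Lysate activity and fluxes are averaged over the same mixture, so the trend holds, although the changes within expressing cells will be larger than the well averages.

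Then I wonder whether the tracer remains representative as turnover speeds up. Faster cells degrade more newly labelled NAD+ and release more unlabelled nicotinamide for salvage. Over three hours, I would expect this to understate the highest rates somewhat. It would flatten the relationship, so it cannot account for the rise.

I would conclude that raising NAMPT activity increases NAD+ turnover in these HeLa cells: synthesis rises, breakdown rises with it, and the pool therefore grows only modestly. Concentration alone would understate NAMPT's influence. If breakdown divided by pool size also rises, each NAD+ molecule is being consumed sooner, beyond the simple effect of having a larger pool. The experiment would not identify the consuming enzymes or show that NAMPT activates them directly.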